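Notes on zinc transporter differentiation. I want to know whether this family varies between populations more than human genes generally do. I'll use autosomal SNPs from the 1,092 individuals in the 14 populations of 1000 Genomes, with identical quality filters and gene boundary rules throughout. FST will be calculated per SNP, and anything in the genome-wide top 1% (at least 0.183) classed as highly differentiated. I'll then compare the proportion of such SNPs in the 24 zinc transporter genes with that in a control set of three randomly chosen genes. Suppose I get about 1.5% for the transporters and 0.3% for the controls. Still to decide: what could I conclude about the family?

My first instinct is to divide 1.5% by 0.3% and see a fivefold excess, but I should check what the controls represent. The threshold puts 1% of all SNPs above it by definition. Genic SNPs may depart somewhat from that, but I have no reason to expect genes generally to sit at less than a third of it. The three controls therefore look low. Identical filters cancel processing differences, but cannot cancel the particular histories of three loci. Against the genome-wide rate, the transporters are only about 1.5-fold enriched.

Could chance produce that remainder? Neighbouring SNPs are linked, so highly differentiated ones come in clusters, and my effective sample is much closer to 24 loci than to thousands of SNPs. As a rough illustration, with 20,000 transporter SNPs I would expect 200 hits and observe 300. One or two long, differentiated haplotypes could supply the extra hundred. That is quite plausible, and a test treating SNPs as independent would greatly overstate the evidence.

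I could conclude that the family contains some highly differentiated SNPs, at a proportion modestly above the genome-wide 1%, but not that it varies more than genes generally do. The fivefold contrast probably comes mostly from an unrepresentative control set. To settle it, I would draw thousands of 24-gene sets matched for length, SNP count, allele frequencies and recombination rate, and see where 1.5% falls. I would also drop each transporter in turn, to learn whether any excess belongs to the family or to one or two members.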